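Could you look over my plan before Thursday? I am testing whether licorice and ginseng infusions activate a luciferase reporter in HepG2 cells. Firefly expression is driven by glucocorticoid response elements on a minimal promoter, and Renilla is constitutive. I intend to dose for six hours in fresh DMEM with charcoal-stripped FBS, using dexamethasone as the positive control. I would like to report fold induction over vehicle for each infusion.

Go ahead in the medium you have chosen. Fresh DMEM is a concern in short assays of the aryl hydrocarbon receptor, because it can strongly activate that receptor and FBS suppresses the effect unevenly. Those exposures are better done in PBS or pure adult human serum. Your construct reports on the glucocorticoid receptor, so that reason for changing fluids does not apply. Serum steroids are the relevant background, and charcoal stripping already reduces them.

1. Seed the day before in medium containing stripped serum.
2. Prepare a dilution series of each infusion, keeping water and any other solvent equal across wells.
3. Treat at least three wells per condition, including vehicle and 100 nM dexamethasone.
4. Read both luciferases at six hours, and exclude doses that reduce viability.
5. Calculate firefly divided by Renilla for each well, then divide by the vehicle mean.

Look at the raw Renilla values too, since a falling denominator can mimic induction. Repeat on separate days, and confirm any hit with an endogenous glucocorticoid target such as FKBP5 mRNA.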